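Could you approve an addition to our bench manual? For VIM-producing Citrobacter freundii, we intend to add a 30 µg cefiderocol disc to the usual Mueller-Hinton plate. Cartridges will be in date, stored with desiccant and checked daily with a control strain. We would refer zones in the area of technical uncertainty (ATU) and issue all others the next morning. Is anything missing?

Weak discs would be most people's concern, but your storage and controls address that.

The gap is that you treat a screen as final everywhere outside its warning range. A bias too small to matter for clear-cut samples can misplace borderline ones, even beyond that range.

Among Enterobacterales with metallo-β-lactamases, cefiderocol discs can make susceptible isolates look resistant, probably because MICs lie near the breakpoint and zones vary with disc brand and available iron. The evidence comes chiefly from NDM-producing Klebsiella, so I only suspect it in your Citrobacter, but a patient could lose a useful drug.

Amend the entry so that zones below the ATU also stay pending until iron-depleted broth microdilution decides them. Meanwhile, test local isolates both ways, tabulating results above, within and below the ATU. Keep confirming every resistant disc result unless that comparison supports small zones, with at least 90% categorical agreement and no more than 3% of MIC-susceptible isolates called resistant.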